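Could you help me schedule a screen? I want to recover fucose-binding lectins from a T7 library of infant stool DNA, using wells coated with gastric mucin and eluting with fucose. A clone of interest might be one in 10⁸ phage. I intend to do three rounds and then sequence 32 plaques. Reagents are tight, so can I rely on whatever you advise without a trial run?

Three rounds will probably miss it. You can rely on that warning: on mucin, a fucose-binding T7 clone that rare needs six or more rounds to reach about 10%. Planning at least six needs no trial either. The exact number for your protocol does, and other binders' rates aren't established. Spike a known binder into insertless phage at several ratios, including one in 10⁸, pan, and follow it by plaque PCR each round until it reaches about 10%. Book eight library rounds, continue through early negatives, and extend if that control takes longer.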